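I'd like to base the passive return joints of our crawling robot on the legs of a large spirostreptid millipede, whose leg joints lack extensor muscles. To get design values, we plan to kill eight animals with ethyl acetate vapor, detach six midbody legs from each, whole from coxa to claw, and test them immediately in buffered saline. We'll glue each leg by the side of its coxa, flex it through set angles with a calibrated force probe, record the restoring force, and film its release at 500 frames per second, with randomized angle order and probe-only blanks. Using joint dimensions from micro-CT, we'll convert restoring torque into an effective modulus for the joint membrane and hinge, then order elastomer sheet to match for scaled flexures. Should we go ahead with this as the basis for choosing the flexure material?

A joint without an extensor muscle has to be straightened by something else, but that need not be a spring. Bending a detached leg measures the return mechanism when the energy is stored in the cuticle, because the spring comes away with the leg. But could a fluid mechanism come away with the leg too? Detachment removes pressure supplied by the trunk, yet it vents the leg only if hemolymph can escape freely at the base. You are keeping the whole coxa, and if its opening is narrow, the leg may behave as a nearly closed tube. Bending would then pressurize the fluid inside, which would push the joints straight on release. Your probe and camera would record convincing recoil, and the calculation would credit it to a membrane that might have very little spring of its own. Neither blanks nor randomized angles would separate the two.

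I would not choose the material on this basis yet. First film a few legs whole, again with the coxa removed, and finally as single joints with both adjoining segments cut open at mid-length. If the open joints still return briskly, take your torque measurements from those. If return slows sharply or disappears, the recoil was probably hydraulic, and you should size the flexures from the robot's own loads and stride time.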